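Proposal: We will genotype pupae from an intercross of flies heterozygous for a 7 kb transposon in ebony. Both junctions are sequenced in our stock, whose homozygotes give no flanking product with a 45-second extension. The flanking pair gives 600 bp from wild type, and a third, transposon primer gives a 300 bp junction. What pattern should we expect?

Review: Insertion assays can fail when the element is known only from an annotation. The classical e^1 allele can give a wild-type-sized band across its supposed exon 2 insertion, disguising homozygotes. That is unexplained and varies between labs, so e^1 users should check dark adults or choose the e^11 deletion.

Your insertion, however, is confirmed in your own stock, which is just where three-primer assays are appropriate. Proceed as proposed. Expect 600 bp alone from wild type, both bands from heterozygotes, and 300 bp alone from homozygotes, at about 1:2:1 if they survive equally well.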